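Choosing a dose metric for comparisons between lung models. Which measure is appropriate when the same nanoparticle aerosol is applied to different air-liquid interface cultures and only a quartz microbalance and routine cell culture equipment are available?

Use deposited mass per unit of culture area, in µg/cm². The microbalance measures it directly, and it remains comparable across insert sizes, whereas nebulizer concentration says little about what reaches the cells.

1. Place the crystal at the same height as the cells, and confirm even deposition beforehand by nebulizing fluorescein onto inserts in every position.
2. Take readings once the deposit has dried and the signal is stable, since water adds mass and distorts the response.
3. Subtract a vehicle-only run. Dried saline can easily outweigh the particles, so use water or very dilute saline if the suspension, nebulizer and cells tolerate it.
4. Expose the different models together, at three or more doses and in three independent runs, and compare their dose-response curves at the same time point.

If cell densities differ substantially, count cells on spare inserts and also report mass per cell. This is most useful for monolayers, because it can mislead in multilayered tissues where only the top cells are exposed. Particle surface area becomes useful when comparing different particles, but here it would only rescale the same results.

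For doses near the detection limit, measure a higher dose and scale down, checking linearity with a dilution series. Standardize the time since the last apical wash too, because mucus changes how much of the deposit reaches the cells.

If you compare early translocation, also report each culture's surface liquid depth, since a deeper layer dilutes the same deposit and may delay crossing. Pipette the liquid off unrinsed spares at exposure time, calculate depth in µm as 10 × volume (µL) / area (cm²), and add the nebulized liquid's depth. Below about 10 µm, pipetting gives only an upper bound.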